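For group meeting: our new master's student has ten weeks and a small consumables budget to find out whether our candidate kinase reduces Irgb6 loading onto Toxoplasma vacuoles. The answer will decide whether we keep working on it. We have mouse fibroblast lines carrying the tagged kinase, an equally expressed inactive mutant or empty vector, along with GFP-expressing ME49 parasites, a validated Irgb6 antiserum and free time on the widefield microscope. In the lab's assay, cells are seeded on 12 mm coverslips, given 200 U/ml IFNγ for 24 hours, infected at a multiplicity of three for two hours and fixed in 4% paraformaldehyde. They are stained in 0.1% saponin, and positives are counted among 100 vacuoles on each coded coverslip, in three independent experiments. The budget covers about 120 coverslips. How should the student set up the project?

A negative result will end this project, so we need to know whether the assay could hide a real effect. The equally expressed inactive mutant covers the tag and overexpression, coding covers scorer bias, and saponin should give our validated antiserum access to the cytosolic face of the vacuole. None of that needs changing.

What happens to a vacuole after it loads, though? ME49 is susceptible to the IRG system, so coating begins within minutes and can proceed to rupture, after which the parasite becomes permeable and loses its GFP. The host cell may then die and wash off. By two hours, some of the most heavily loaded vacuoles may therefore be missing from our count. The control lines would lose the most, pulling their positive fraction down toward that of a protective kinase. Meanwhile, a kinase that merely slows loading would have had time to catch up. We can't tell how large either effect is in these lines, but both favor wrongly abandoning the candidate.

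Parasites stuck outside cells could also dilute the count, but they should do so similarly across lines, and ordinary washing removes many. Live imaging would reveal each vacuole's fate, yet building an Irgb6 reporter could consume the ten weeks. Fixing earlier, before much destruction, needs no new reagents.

Timing is only one way to reach a ceiling, however. Is Irgb6 limiting at all after 200 U/ml IFNγ? If the cells make a large surplus, a kinase that inactivates part of it might leave loading intact at any time point. Scoring vacuoles as positive or negative would further hide a thinner coat. A believable negative therefore needs a graded measurement under conditions where less available Irgb6 gives less loading.

Let's use about 16 coverslips to dilute IFNγ over several orders of magnitude on control cells, down to where loading vanishes. We'll pick vacuoles without looking at the Irgb6 channel and measure their background-subtracted intensity at a fixed exposure. The three lines will then be compared at the lowest dose giving reliable signal and at 200 U/ml, fixed at 45 minutes and two hours. Duplicates in three experiments need 72 coverslips, which keeps us within budget. We continue if active kinase consistently lowers intensity against both controls, and stop only if it also fails near the loading threshold.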